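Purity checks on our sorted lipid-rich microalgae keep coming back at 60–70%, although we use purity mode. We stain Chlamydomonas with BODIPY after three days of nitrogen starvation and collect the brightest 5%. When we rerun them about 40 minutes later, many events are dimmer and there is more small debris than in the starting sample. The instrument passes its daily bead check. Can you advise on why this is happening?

The extra debris suggests that cells are rupturing during sorting, especially if your strain is wall-deficient. Try a 100 to 130 µm nozzle at 20 psi or less, and collect into 1 mL of nitrogen-free medium. Gate on chlorophyll-positive singlets both times, since free lipid droplets also stain.

BODIPY also leaches out after dilution in sheath, so keep samples dark and rerun within five minutes. Even perfect sorts spill below a top 5% cutoff through measurement variation, so compare medians too.

To separate these, dilute unsorted stained cells equally in sheath and read them at 0 and 40 minutes, alongside cells sorted without a BODIPY gate. Dimming in both means dye loss, while debris only after sorting means damage. If neither appears, sort beads to check the drop delay.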